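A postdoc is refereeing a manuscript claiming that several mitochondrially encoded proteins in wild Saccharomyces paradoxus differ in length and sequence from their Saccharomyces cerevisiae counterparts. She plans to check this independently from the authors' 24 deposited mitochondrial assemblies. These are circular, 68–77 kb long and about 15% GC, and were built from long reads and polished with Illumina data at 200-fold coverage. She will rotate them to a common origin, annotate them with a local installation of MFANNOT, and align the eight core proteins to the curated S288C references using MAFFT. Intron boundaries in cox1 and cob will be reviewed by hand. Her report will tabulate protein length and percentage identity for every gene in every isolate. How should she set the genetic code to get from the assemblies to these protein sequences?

Saccharomyces mitochondria use NCBI translation table 3, in which TGA encodes tryptophan, ATA methionine and the CTN family threonine. The standard code would truncate proteins at TGA, which we would quickly notice. Table 4, commonly used for other fungal mitochondria, is more treacherous because it gives full-length proteins with leucine and isoleucine in place of those threonines and methionines. Could S. paradoxus need a different table from S. cerevisiae? They are very close relatives, so we have no good reason to expect that.

Now we should ask what else could give her a tidy table of false differences. Homopolymer errors matter at 15% GC, but 200-fold Illumina polishing makes widespread frameshifts unlikely. Rotation to a common intergenic origin keeps genes intact, and she is already reviewing the difficult intron boundaries.

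That leaves an asymmetry in the comparison. Her S. paradoxus proteins will be software predictions, whereas the S288C proteins are curated, so we would be attributing every difference to the species without knowing that her installation reproduces the curated answer. Choosing table 3 does not establish this, because a code setting also influences where genes may start. The current table lists ATA and GTG as possible initiators alongside ATG, and ATA is abundant in such AT-rich flanking DNA. Depending on how her installation chooses starts, there is a risk of spurious amino-terminal extensions. A separate translation step could also silently use another table. Either error could recur across all 24 isolates and look like a fixed species difference, and might even agree with the manuscript if the authors used similar software.

We can test this with one extra genome. If the S288C mitochondrial DNA goes through her identical pipeline, any disagreement with its own curated proteins cannot be a species difference.

She should therefore set table 3 explicitly for both annotation and translation, and I am highly confident of that choice. Before tabulating the isolates, she should run S288C as that control and require all eight proteins to match their references in length and sequence, applying any resulting correction to start selection or translation to every assembly.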